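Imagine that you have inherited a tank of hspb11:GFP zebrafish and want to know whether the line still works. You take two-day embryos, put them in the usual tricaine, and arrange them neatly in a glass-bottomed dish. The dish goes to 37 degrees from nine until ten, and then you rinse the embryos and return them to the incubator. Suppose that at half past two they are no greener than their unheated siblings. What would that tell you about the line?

It would tell you very little, because a perfectly good line gives that result. Routine tricaine, present for just the heated hour, abolishes this reporter's response, even though you rinse it away afterward. Mild heat probably works by making the muscles more active, and the anesthetic stops that activity. So don't give up on your fish. Heat a fresh batch in plain medium, wait four to five hours, and expect them to be clearly brighter than unheated siblings. Add tricaine to both groups only when you are ready to take the pictures.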